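When you enrich mitochondrial DNA (mtDNA) for sequencing by differential centrifugation, the pellet after the clearing spin can be the wrong one to keep. In adult thorax homogenates of the moth Ostrinia nubilalis cleared at 1,000 × g, the 6,000 × g pellet is rich in nuclear DNA. Sequencing it as the mitochondrial fraction would waste the enrichment effort. Spinning its supernatant at 13,000 × g gives a pellet with a mitochondrial-to-nuclear ratio hundreds of times higher.

Intact nuclei may be sedimenting at 6,000 × g, or the material may be chromatin released by grinding or freezing. Either way, this procedure works in this moth, even with frozen tissue. Run each spin for 10 minutes at 4 °C.

1. Homogenize three thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve a little homogenate.
2. Spin at 1,000 × g to remove debris.
3. Spin the supernatant at 6,000 × g.
4. Spin that supernatant at 13,000 × g and extract DNA from the pellet.

In this moth, expect about a quarter of reads to be mitochondrial, against under one percent without enrichment. The 6,000 × g spin is one way to remove nuclear material, but it also removes some mtDNA, and its advantage over going straight to 13,000 × g isn't established.

To estimate your enrichment, run qPCR for a mitochondrial gene and a single-copy nuclear gene. With ΔCt = Ct(nuclear) − Ct(mitochondrial), enrichment is E = 2^(ΔCt of pellet − ΔCt of homogenate). A baseline mitochondrial read fraction p predicts an enriched fraction of about Ep/(1 − p + Ep), though the actual fraction can be somewhat lower.

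Other species and tissues may need different forces, so save every pellet. Split the cleared supernatant, process it with and without the intermediate spin, and compare ratios and DNA yields. Keep that spin if it raises the final ratio and leaves enough DNA for a library. If it removes too much mtDNA, first try a lower force.

Total DNA is still right for PCR with mtDNA-specific primers, or when existing shotgun reads cover the mitochondrial genome deeply enough for assembly.

When enriching for sequencing, keep the supernatant from the intermediate spin, pellet it at 13,000 × g, and build your library from that final pellet.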